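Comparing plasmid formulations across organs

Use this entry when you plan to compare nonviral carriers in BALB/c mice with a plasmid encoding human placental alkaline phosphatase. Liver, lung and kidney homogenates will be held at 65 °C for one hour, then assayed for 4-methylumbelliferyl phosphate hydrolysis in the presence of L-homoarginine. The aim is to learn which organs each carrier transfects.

1. Begin with kidney and liver from about three undosed animals, at 30 µg protein per well, plus placental phosphatase standards and a buffer blank. Male C57BL/6 kidney gives a high reporter-free signal despite heat and inhibitor. This is unproven in BALB/c, so check, and analyze kidney routinely if its slopes are as low as liver and blank.

2. Always assay vehicle kidneys with the dosed kidneys. This matters most, because blanks and other organs miss kidney background, which could pass for successful delivery.

3. Fix some of every kidney in paraformaldehyde and develop it with nitroblue tetrazolium and X-Phos for independent evidence. Include vehicle kidney and a known positive tissue to show that the stain works.

4. Accept a high reading as renal transfection only when it surpasses vehicle and staining or reporter mRNA concurs. Lacking those controls, enter "unresolved".

5. Treat similarly high vehicle and dosed readings with negative staining as background. Low expression could be hidden, so do not enter zero. Report the staining, note why kidney is excluded, and rank the carriers on the remaining organs.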